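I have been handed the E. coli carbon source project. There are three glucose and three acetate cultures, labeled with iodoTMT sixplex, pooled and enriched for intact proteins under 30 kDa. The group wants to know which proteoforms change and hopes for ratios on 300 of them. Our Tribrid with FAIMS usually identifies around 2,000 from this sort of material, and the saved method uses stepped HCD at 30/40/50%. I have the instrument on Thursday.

I need to budget for proteoforms with six reporters, which means identifications × cysteine-containing fraction × reporter completeness. Probably only 40% will have a cysteine. The saved energies are also too gentle to free reporters reliably from whole proteins, so completeness could be about a quarter. That makes 2,000 × 0.4 × 0.25 = 200, however convincing the ratios look.

I will therefore give each precursor a 25% CID scan for sequence and an 80% HCD scan for reporters. Allowing for 30% fewer identifications and completeness near 0.6, I get 1,400 × 0.4 × 0.6, or roughly 340. That only just clears the target.

I will isolate at 2 m/z, step the FAIMS voltages, and let FLASHDeconv combine reporters within 10 ppm and 30 seconds. Only cysteine-containing proteoforms with every channel will count.

These energies are starting points with little optimization behind them, so Thursday's first injection will be a pilot to measure our own completeness. If the revised forecast falls short, I will ask for time to fractionate the pool.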